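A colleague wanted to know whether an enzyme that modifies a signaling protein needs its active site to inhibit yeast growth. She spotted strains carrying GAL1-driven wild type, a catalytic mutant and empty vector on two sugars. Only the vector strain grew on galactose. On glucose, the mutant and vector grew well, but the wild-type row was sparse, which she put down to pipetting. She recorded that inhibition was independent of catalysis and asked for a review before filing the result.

Plates like these can arise when very little enzyme activity is enough to impair growth. GAL1 leaks on glucose, and each enzyme molecule can modify many targets. Galactose raises expression by orders of magnitude, so even a mutant with slight remaining activity may stop growth. Two blank rows can therefore conceal a large difference in potency.

The comparison that matters most here is wild type against mutant on glucose. If the sparse row is reproducible, it supports catalytic dependence and reverses her conclusion. She should repeat the work as follows.

1. Pick several fresh, independent transformants, noting whether wild-type colonies are small or scarce. Grow them in selective glucose medium, because raffinose relieves repression and may favor suppressors.
2. Adjust each culture to an OD600 of 1.0 and prepare fivefold dilutions. Matched densities and replicates must vouch for loading, since the glucose plate cannot.
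3. Spot 4 µL of each dilution of all three strains on selective glucose and galactose plates. Incubate at 30°C for three to five days.
4. Score glucose first as low expression, then galactose as high expression, each against its own vector row. A displacement of k steps is roughly a 5^k-fold difference.
5. Conclude from the plate where the mutant grows and wild type is inhibited. If both grow normally on glucose, turn to galactose. If both then fail there, the test is inconclusive and needs a titratable promoter. If both fail on glucose, lower the copy number or promoter strength.
6. Confirm mutant protein after a brief induction. Measure its activity in vitro, or add a second active-site substitution. Recovered growth on galactose at similar protein levels would point to residual catalysis.

The last step matters because the evidence for this explanation is narrow and qualitative. An abundant mutant protein could also harm cells without catalyzing anything.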